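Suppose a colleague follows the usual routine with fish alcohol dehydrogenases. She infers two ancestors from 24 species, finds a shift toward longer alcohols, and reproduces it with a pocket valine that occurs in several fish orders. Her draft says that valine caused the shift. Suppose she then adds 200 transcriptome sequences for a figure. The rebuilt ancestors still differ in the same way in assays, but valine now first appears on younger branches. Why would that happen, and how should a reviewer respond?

Ask her to replace "caused" with "was sufficient for" and to test the placement of valine. Her mutagenesis stands, but it never dated the substitution.

An effective substitution can drop off a branch even though both reconstructions show the same functional shift. The known example is in plant salicylic acid methyltransferases. Most likely, a small sample makes separate later gains look like one early gain. She should not assume that explanation for her fish, because alignment, tree or model differences could do it too, and enzyme kinetics cannot distinguish them.

She should put every available homolog through the unchanged pipeline, inspect the site's posterior probabilities at both ancestors, and count independent origins. Runs with her 24 species and a few random subsets will show whether placement follows sampling. She should also try another plausible tree or model.

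If valine remains late, she should test the revised branch substitutions. Those within 10 Å of the substrate and conserved in most descendants are a reasonable start, though that filter could miss distant contributors. If placement keeps changing, she should mark the timing unresolved. In either case, accept the shift and withhold the historical claim.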